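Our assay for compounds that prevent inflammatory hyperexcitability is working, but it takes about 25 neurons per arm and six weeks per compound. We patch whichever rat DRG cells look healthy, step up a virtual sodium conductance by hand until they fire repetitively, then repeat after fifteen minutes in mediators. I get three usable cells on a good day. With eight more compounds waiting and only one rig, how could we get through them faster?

Stop taking any healthy cell, and try neurons above about 30 µm that fire transiently at baseline. Small putative nociceptors already sit near their tipping point, so their conductance threshold has little room to fall, and including them probably inflates your sample size. This may not hold in every preparation, so plot your existing vehicle shifts against cell size, then fix the cutoff in advance. Some large cells won't convert before the clamp becomes unstable, and a target confined to small neurons still needs small cells.

Analyse absolute changes in nS/pF, accounting for baseline and keeping cells that reach zero. For 80% power, each arm needs about 16 × (SD/difference between arms)² cells, so doubling the shift at the same spread cuts that fourfold.

Automate the conductance search too. Bracket the threshold, then bisect five or six times with a fixed firing criterion and recovery interval, starting from −65 mV and rechecking rheobase each time. Taking three baseline estimates lets you reject drifting cells before investing fifteen minutes. Run several compounds against one shared, interleaved mediator-plus-vehicle group, which removes over a third of the recordings when testing four.

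If that's still too slow, rank the eight by calcium imaging and patch only the best two or three. Load with Fluo-4 or Fura-2 AM (about 2 to 5 µM for 30 minutes), pretreat with compound, and compare responses to near-threshold field stimulation before and after fifteen minutes in mediators. A mild potassium challenge, around 15 mM, is a cruder substitute. Finish with capsaicin and 50 mM potassium to identify TRPV1-positive cells and viable neurons. Use three or four rats as your replicates. Spend the first fortnight checking that it detects sensitisation and a blocker you've already confirmed, and watch for compounds that suppress baseline responses, since calcium channel blockers can look protective. A multiwell electrode array is a good alternative if you can borrow one, as it measures spikes directly.

If imaging doesn't reproduce the effect, pretreat coverslips on a staggered schedule and measure each cell once, with mediators still present. You lose pairing but also the wait during which cells are lost. Compare the spread of your existing after values with that of the paired changes to see whether the trade pays.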